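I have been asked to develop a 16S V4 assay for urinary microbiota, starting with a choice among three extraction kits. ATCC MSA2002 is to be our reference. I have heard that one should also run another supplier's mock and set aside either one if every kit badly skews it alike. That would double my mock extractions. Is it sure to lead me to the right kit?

Is the problem behind this advice real? Yes. There is MSA2002 material, a lot or possibly more, that gives excess *Bacillus* across extraction methods. A share expected near 6% can pass 30%. Do those methods handle other material better? Yes, they get the ZymoBiomics genera within threefold. With ATCC alone, I could throw out a useful kit.

Will two mocks give me a truer ranking for urine? That has not been shown. The procedure is workable, but I do not know which mock better predicts real specimens, and I might end up relying on just eight bacterial species. What I gain is the chance to see whether a mismatch carries over to a second community.

That seems worth six more extractions. I will run both whole-cell mocks in duplicate through each kit, checking expected shares against the certificates and 16S copy numbers. If all three kits badly skew one mock alike, I will document it and make my working choice on the other. Otherwise both will count. I am ordering the Zymo cells today.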